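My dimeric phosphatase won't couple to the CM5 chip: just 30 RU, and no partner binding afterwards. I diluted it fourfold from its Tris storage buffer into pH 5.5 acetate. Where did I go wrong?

The Tris is the likeliest culprit. A fourfold dilution of a typical stock leaves 5 to 12 mM of a primary amine that competes for the activated surface. It can also raise the pH of dilute acetate, while the accompanying salt suppresses the electrostatic attraction that concentrates protein in the dextran. With only 30 RU coupled, partner binding could easily be undetectable.

Exchange the phosphatase into 10 mM HEPES, pH 7.4, with just enough salt to keep it soluble, using a spin desalting column. Immediately before use, dilute it at least twentyfold to 20 to 50 µg/mL in 10 mM acetate. If the stock is too dilute for that, desalt directly into the acetate.

The other possibility is that pH 5.5 is too high, since you need to be about 0.5 to 1 unit below the protein's pI. Inject the desalted protein over an unactivated flow cell at pH 5.5, 5.0, 4.5 and 4.0. A steep rise at 5.5 points to buffer carryover as the original problem, while a rise only at lower values implicates pH. Choose the highest pH that gives good uptake.

On a fresh flow cell, activate for seven minutes with freshly mixed EDC/NHS, couple roughly 500 to 1,000 RU for a first binding test, and block with 1 M ethanolamine, pH 8.5. Keep Tris and azide out of the running buffer too. If the protein preconcentrates well but does not stay attached, replace the EDC and NHS.

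Should it couple but still not bind, the acid may have dissociated the dimer or stripped a catalytic metal. You can check beforehand by holding an aliquot in coupling buffer for ten minutes and then assaying activity. If activity drops, or the pI is below about 4.5, capture biotinylated phosphatase on streptavidin at neutral pH instead. Keep regeneration gentle, because a subunit that is not itself tethered can wash away.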